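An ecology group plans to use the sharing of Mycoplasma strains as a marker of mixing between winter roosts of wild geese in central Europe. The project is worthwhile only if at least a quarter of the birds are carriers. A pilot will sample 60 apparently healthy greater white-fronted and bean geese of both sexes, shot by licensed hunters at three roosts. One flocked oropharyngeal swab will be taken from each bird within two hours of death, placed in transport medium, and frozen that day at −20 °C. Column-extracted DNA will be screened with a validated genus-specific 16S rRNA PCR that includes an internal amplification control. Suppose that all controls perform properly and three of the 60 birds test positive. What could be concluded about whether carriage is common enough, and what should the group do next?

Could three positives be bad luck if a quarter of the birds were detectable carriers? I would expect 60 × 0.25 = 15, with a standard deviation of √(60 × 0.25 × 0.75), or about 3.4. Finding 3/60, or 5%, is far below that. Clustering by roost weakens the comparison somewhat, but chance is a poor explanation.

Did handling or the assay lose them? Prompt swabbing and freezing should preserve DNA, the PCR does not need live organisms, and the internal control argues against inhibition. A validated genus-level assay also makes widespread primer failure unlikely.

Does a negative throat mean a negative bird? Here I hesitate. Oropharyngeal sampling suits the respiratory mycoplasmas of chickens and turkeys, but goose-associated species, including M. anserisalpingitidis, M. anseris and M. cloacale, often inhabit the cloaca and genital tract, including the phallus. No PCR control can reveal organisms at a site that was never swabbed. I cannot say that these wild geese carry them there, particularly outside the breeding season, but the pilot leaves that open.

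What can I conclude, then? Detectable oropharyngeal carriage is very probably below a quarter at these roosts, while overall carriage remains unresolved. Abandoning the project on this result would be premature.

What would I do next? I would run the same PCR on paired oropharyngeal and cloacal swabs from about 60 birds, including the phallus when swabbing males, and count a bird as a carrier if any site is positive. If the pilot has not yet begun, I would simply add those swabs now. The group should proceed if combined carriage supports the threshold, and stop if its upper confidence limit falls below a quarter. I expect the extra sites to reveal more carriers, with moderate confidence, but I cannot predict that they will reveal enough.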